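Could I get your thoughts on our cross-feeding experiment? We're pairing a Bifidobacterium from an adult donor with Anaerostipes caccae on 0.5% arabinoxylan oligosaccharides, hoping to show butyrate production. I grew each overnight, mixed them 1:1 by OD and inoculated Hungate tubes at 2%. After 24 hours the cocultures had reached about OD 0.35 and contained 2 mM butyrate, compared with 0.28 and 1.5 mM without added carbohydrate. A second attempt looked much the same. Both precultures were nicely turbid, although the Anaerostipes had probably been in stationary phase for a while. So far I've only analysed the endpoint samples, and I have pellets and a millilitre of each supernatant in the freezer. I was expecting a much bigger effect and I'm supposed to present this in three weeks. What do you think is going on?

My best bet is that your Bifidobacterium barely uses this AXOS, leaving little to cross-feed. Utilisation is very strain dependent, and the small OD gain points to that first step. Butyrate in the control probably comes from the basal medium.

Run your frozen supernatants for lactate, acetate and residual AXOS, alongside uninoculated medium, and check pH.

- Intact AXOS with little extra acetate or lactate implicates the Bifidobacterium. Switch to a confirmed user, such as an AXOS-degrading B. longum subsp. longum or B. adolescentis strain, and preculture it on AXOS.
- Accumulated lactate implicates the Anaerostipes, possibly through its old inoculum. Use a late exponential culture and thoroughly reduced medium.
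- A pH below about 5.5 would call for more buffer, though that is unlikely with so little growth.

This week, also grow each strain alone on AXOS, glucose and no sugar, and test Anaerostipes on about 30 mM each of lactate and acetate. Save the pellets for qPCR if the results are ambiguous.

Next week, repeat the coculture in triplicate with monoculture controls, sampling at 0, 8, 24 and 48 hours. Include cocultures on FOS as a benchmark. If AXOS still fails, feeding Anaerostipes filtered, neutralised supernatant from a sugar-exhausted Bifidobacterium glucose culture should give you a cross-feeding result to present.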